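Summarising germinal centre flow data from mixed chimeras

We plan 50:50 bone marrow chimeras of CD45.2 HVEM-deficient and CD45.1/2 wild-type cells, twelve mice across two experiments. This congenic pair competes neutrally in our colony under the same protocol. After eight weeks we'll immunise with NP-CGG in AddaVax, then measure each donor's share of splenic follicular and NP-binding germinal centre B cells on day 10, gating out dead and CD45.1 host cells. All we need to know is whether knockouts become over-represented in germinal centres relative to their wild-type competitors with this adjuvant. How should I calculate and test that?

The calculation depends on what you treat as the starting ratio. A 50:50 graft can wander over eight weeks, and HVEM loss could itself affect reconstitution, so the injected mixture is a poor reference. Follicular B cells from the same spleen already reflect those effects. That pool is large and turns over slowly, and recruiting rare NP-specific cells will barely alter it, so its day 10 composition is a good stand-in for the ratio at immunisation.

Could something other than HVEM shift the ratio between compartments? Congenic markers can carry competitive differences, but you have established neutrality under this protocol. Surviving host cells could inflate the wild-type count, but your CD45.1/2 competitors are distinguishable from the CD45.1 cells you exclude. Neither calls for another control group.

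Chance clonal expansion also deserves a thought, because individual germinal centres can become dominated by one genotype. At day 10, however, a whole spleen averages over many fairly young centres, and any remaining randomness should add scatter between mice without favouring either donor. An advantage might grow later, and could arise through entry, proliferation or survival, but you need not separate those to establish over-representation at this time point.

For each mouse, divide the knockout to wild-type ratio among NP-binding germinal centre cells by the same ratio among follicular cells, then take log2. Using ratios avoids the compression that percentages suffer near their limits. For example, 50 percent knockout in follicles and 67 percent in germinal centres gives about twofold enrichment, or a score of one. Test whether the mean score differs from zero, two-sided, in a linear model with experiment as a sum-coded blocking factor. Plot all twelve mice by experiment and report the back-transformed mean with its 95 percent confidence interval. An interval wholly above one shows over-representation, and I see little reason to doubt that this analysis answers your question.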